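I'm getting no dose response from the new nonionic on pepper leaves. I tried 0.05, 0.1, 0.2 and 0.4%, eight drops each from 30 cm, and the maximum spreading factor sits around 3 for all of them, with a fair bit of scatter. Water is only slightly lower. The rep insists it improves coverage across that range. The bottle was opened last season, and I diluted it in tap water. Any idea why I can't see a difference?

Most likely you are measuring too early. Maximum spread happens within a few milliseconds and is governed mainly by inertia, before much surfactant reaches the newly created surface. A value near 3 for everything is reasonable from 30 cm, and the rep could still be right about final coverage.

1. Measure what happens afterwards. Check your existing videos for recoil and final diameter. Then place 2 µl dyed drops on leaves and photograph their area from above at 60 seconds and after drying.

2. Your doses may all be on the plateau, since many nonionics reach their critical micelle concentration below 0.05%. Add 0.001, 0.005 and 0.01%, keeping water as the control.

3. Leaf variation may hide small differences. Put every dose on each leaf, avoid veins, and use five or six plants as replicates.

4. If you pipette the drops, stronger mixes may trap more air, inflating the initial diameter and masking a rise in spreading factor. This may not happen with your product, so check the frames before impact for bubbles. If you find them, recalculate using the diameter from liquid volume, (6V/π)^(1/3).

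The bottle and tap water are unlikely culprits, as nonionics generally keep well and tolerate hardness. To check, place drops of water and 0.1% side by side on Parafilm. The surfactant drop should sit clearly flatter. If it doesn't, try a fresh bottle in deionised water.

If final area also levels off by 0.05%, compare sprayed coverage on whole leaves before concluding that higher rates add nothing on pepper.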